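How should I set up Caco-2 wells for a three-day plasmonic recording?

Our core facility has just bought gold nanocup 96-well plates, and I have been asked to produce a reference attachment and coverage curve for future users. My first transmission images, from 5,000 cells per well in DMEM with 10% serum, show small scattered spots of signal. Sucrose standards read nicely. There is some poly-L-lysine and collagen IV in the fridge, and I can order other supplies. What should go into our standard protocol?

Order polyethyleneimine (PEI). Loosely attached cells lie mostly beyond the shallow sensing zone, and a PEI film tends to give Caco-2 firmer attachment and more signal than plain gold or either reagent in your fridge.

Use 50 µL per well of a sterile 100 µg/mL solution for two hours at 37°C, treating blanks too. Two sterile water rinses clear the toxic excess. Collect the baseline in medium, then plate 20,000 cells, because even 10,000 tends to look spotty. Reports from different groups disagree, so try the four surfaces side by side before fixing your protocol.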